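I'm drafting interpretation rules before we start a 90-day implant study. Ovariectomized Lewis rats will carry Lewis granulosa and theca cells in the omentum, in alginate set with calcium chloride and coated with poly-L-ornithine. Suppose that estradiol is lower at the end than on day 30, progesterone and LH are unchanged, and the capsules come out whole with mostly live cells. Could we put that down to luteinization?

You would be assigning a change to the cells when their housing has spent just as long in the animal. A material can stay in one piece while its properties shift, and may affect what its occupants secrete without killing them.

In your case, whole capsules wouldn't clear the alginate. Luteinization should also push progesterone up, and yours would be flat. You could end up reworking a perfectly good cell preparation.

Coated calcium capsules can lose estradiol output from around day 40-60 with progesterone steady, gonadotropins suppressed and little fibrosis. Calcification is one possible reason and stiffness another. Some labs get sustained output with calcium, and nobody knows why, so establish your own time course with weekly estradiol through day 90.

Make your rule that an isolated estradiol fall puts the gel under suspicion first. Test it with a matched strontium-gelled arm, since that substitution can prevent the decline, though the evidence is slim. Stain early and late explants with von Kossa. Deposits and decline confined to the calcium arm implicate the gel. If both arms fall, or progesterone rises, investigate cell loss, oxygen supply and luteinization.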